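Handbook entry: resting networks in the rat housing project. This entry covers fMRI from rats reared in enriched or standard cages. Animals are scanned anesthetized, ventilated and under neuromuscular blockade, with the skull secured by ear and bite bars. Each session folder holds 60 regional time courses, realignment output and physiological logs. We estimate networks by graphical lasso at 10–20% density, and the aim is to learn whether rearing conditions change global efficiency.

1. Use the ordinary graphical lasso pipeline on the regional series, with no global signal step for motion. Sparse graphs, at about 5–25% density, become misleading when subjects differ in how much their heads move. In such data, regressing out the global signal before fitting helps, while supplying it as an additional node does not. Our rats are paralyzed and clamped, so the differences in movement that drive the problem are absent. Global regression could also distort the housing contrast.

2. Look over the realignment traces and physiological logs as you would for any session. This catches a loose bar or unstable anesthesia. Slow apparent shifts can come from scanner drift, and small rhythmic ones from field changes during ventilation, so neither necessarily means that the head moved.

3. Apply routine nuisance regression for drift, white matter signal and cerebrospinal fluid signal. Scanner and physiological fluctuations are present even in a motionless animal and can create shared variance among regions.

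4. Fit the 60 cleaned series, tuning the penalty separately for each rat to give 10%, 15% and 20% density. Efficiency depends heavily on the number of edges, and a single penalty would give different animals different numbers.

5. Compute global efficiency as the mean of the inverse shortest path lengths over all pairs of regions. Count disconnected pairs as zero, which keeps the measure defined when a sparse graph breaks into pieces.

6. At each density, fit efficiency ~ housing + mean connectivity, with one value per rat. Mean connectivity is the animal's average pairwise correlation, and including it helps separate network arrangement from overall coupling strength. Account for shared cages, because cage mates are not independent.

7. Report estimates and intervals for all three densities, together with the anesthetic protocol. Anesthesia affects connectivity, so the conclusions apply to that state.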